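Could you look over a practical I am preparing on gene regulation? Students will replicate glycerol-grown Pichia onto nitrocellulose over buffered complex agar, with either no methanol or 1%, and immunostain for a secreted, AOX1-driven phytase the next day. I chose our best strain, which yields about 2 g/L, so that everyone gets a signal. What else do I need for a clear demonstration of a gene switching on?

Choose a weak secretor instead. Yours may stain equally darkly on both plates, probably because slight expression after leaving glycerol accumulates on the membrane and saturates the stain. Lowering the dose would not fix that. Give students a strain secreting tens of milligrams per liter, on 0, 0.01, 0.05, 0.1, 0.2 and 1% methanol, and expect color to emerge around 0.05–0.2%. Make an empty-vector strain their negative control. This advice rests on little evidence, so rehearse with both secretors, keeping the methanol-free plates away from methanol vapor.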